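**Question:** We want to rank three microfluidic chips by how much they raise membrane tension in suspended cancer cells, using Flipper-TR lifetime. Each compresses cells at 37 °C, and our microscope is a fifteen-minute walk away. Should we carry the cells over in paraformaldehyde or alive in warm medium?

**Best answer:** Your choice turns on whether a treatment that kills the specimen also erases the signal. Often it doesn't, because detection needs only one small feature to last. The detergent Empigen strips loosely attached proteins from RNA, for instance, yet a complex clamped around spliced RNA stays on and can still be recovered.

Your probe reads lipid packing, which need not share the cell's fate. Living cells, meanwhile, can relax within ten minutes, so the walk could make all three chips look ineffective.

Flipper-TR lifetime differences can survive paraformaldehyde, with compressed cells still reading higher, although the evidence is limited to one line. Stain live cells with 1 µM probe for 40 minutes at 37 °C before loading. Fix immediately at each outlet in 4% paraformaldehyde for 15 minutes, then rinse twice. Process uncompressed cells identically, along with cells in full-strength and half-strength PBS, fixing the latter while swollen. Rank the chips by relative lifetime only if the swollen control reads higher than its partner.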